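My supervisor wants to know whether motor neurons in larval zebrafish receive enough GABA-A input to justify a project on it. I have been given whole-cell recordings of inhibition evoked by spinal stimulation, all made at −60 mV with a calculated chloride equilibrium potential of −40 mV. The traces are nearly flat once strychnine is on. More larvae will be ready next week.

A quick answer of "hardly any GABA" would confuse little current with little conductance. GABA-A responses can reverse tens of millivolts negative to the chloride prediction, and 10–15 mV away from glycine responses in the same neuron. At −60 mV, plenty of open GABA channels could therefore leave a flat trace. I cannot assume this happens in fish, since results elsewhere conflict, but changing the voltage will tell me.

Next week I will evoke responses at 10 mV intervals between −105 and +15 mV in each neuron, before and during strychnine, and then confirm that gabazine eliminates the remainder. I will average baseline-subtracted currents over a fixed window and adjust voltages for junction potential and series resistance error. Subtracting the strychnine spline from the control spline will leave glycine. Each component's zero crossing gives its reversal, and its slope at −60 mV gives g. My answer will be g_GABA/(g_GABA + g_gly).

If cells die too soon, amplitudes at +10 to +40 mV are a reasonable fallback, though they may inflate the GABA/glycine ratio by up to about a quarter.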